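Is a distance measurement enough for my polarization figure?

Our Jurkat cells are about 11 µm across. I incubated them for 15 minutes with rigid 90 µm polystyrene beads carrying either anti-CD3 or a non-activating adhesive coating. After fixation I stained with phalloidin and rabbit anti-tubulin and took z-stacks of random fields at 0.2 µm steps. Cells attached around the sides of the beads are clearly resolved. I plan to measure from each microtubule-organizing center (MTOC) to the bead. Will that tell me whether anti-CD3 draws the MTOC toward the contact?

Yes, that measurement suits your experiment. Distance becomes misleading when a T cell can engulf the bead, as Jurkat cells can with 4.5 µm anti-CD3 beads, because an internal bead may lie near the MTOC without a surface synapse. Your beads are 90 µm across, about eight times the diameter of a cell. A cell can only spread over a small patch of one, so these are surface contacts and you can analyze the stacks you have.

1. Code the files so that you do not know the coating while scoring.
2. Include every clearly resolved cell attached to a single bead, applying the same rule to both coatings. Aim for at least 70 cells per condition, and do not select them for an attractive MTOC position.
3. Locate the MTOC as the bright focus where the microtubules converge, and use the phalloidin signal to outline the cell and its contact.
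4. Measure to the bead's surface in three dimensions. This is the distance from the MTOC to the bead's center minus that bead's radius, nominally 45 µm.
5. Divide that distance by the cell's height, measured outward from the bead through the middle of the contact. Report both values, because activated cells flatten as they spread, which shortens the raw distance by itself.
6. If you want a percentage of polarized cells, set the cutoff from the distribution on the non-activating beads. Require the MTOC to be centered over the contact as well as close to it.
7. Summarize each independent experiment separately, then compare the coatings across experiments.

If the MTOC is centered and closer to the anti-CD3 surface, and the difference holds after allowing for cell height, you can report it as polarization toward the stimulatory contact.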